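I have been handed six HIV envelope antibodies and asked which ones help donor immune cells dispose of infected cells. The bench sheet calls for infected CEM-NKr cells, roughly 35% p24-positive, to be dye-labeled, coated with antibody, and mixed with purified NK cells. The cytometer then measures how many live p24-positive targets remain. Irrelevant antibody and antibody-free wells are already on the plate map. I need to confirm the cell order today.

Rejecting the line on reflex would cost me a week of preparing primary cells and fix nothing. I do remember why it gives me pause. When monocytes must swallow whole targets, CEM-NKr can yield only background with a good antibody, probably because the cells are too big to surround. For that job I would default to primary CD4+ T cells and, since labs report mixed results, check the two targets against each other.

But this sheet specifies NK cells, and the readout is loss of living targets. An NK cell makes contact and releases its granules. Nothing has to fit inside anything, so the size concern is absent. CEM-NKr is a standard choice here because it resists NK killing in the absence of antibody.

I will order the line and titrate all six as written. Percent killing will be 100 × (A − B)/A, where A is the p24-positive share of live targets with NK cells alone and B is that share with antibody added. I will compare each curve with the irrelevant control and rank them normally.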